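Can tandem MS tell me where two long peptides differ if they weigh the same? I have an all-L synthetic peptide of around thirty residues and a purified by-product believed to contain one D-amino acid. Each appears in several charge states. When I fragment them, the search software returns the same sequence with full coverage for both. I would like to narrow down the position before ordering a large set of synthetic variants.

Best answer: Sometimes it can, approximately. Cleavage one or two bonds to the C-terminal side of a D-residue can become more prominent in HCD, so you need to compare relative intensities.

Whether you see this depends heavily on the precursor. People reach for the lower charge, reasoning that less mobile protons should make fragmentation more sensitive to shape. Yet a long peptide can reveal the site from 4+ and reveal nothing from 3+. Nobody knows why, and full coverage does not tell you which charge will work.

So buy one variant with a known D-residue near the middle, and try the procedure below at each abundant charge before using your by-product. If that is impossible, start with 4+ for a lipidated peptide of about this length. For anything else, treat the higher abundant charge as an untested guess.

1. Set the normalised collision energy to 20%. Adjust within 15–30% to maximise the difference between epimer and reference, which may peak at a different energy from the signal itself.
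2. Acquire around twenty spectra of each peptide without changing anything.
3. Identify b and y ions to 10 ppm, without merging fragment charges. Express each as a fraction of all matched intensity.
4. Calculate ΔI = mean sample fraction − mean reference fraction for the doubly charged y ions, and t-test each. The b and y³⁺ ions are usually less helpful.
5. Plot ΔI by cleavage position. For length N, the biggest significant increase at y(n) implicates N − n or N − n − 1. Quote a window of about three residues.
6. Verify that reference against reference is flat, then order variants within your window.

Sites outside roughly the middle third may stay invisible, and all-L contamination dilutes the effect. Support comes from just one peptide and instrument, so don't skip the confirmation.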